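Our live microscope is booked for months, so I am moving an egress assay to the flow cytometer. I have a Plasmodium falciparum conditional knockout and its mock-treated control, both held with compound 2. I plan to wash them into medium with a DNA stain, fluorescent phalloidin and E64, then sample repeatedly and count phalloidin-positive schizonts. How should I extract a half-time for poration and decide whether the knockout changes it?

Most people would fit a rising curve to the positive fraction and compare midpoints. Those midpoints would describe egress under E64, which can delay vacuole rupture and poration as well as prevent bursting. They may be about twice too late, whichever instrument reads them. A real difference may also shrink if your gene acts through E64's target, so equal dosing and rescaling are no remedy.

Take your kinetics from tubes without E64.

1. Match the hold between cultures at 4–6 hours in 1 µM compound 2.
2. Wash into 37°C medium without E64 and call that time zero. Keep an equally washed aliquot in compound 2 as the unruptured reference.
3. Take the first sample at a fixed time within about 4.5 minutes, then sample every two minutes or so to about 30. Read each immediately, and adjust the window from this pilot.
4. Count intact schizonts against counting beads. The ruptured fraction is 1 − (schizonts per bead in the sample ÷ schizonts per bead in the reference).
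5. Read off the time at which this fraction reaches half its plateau. Porated cells normally last only seconds and will not accumulate, so report this rupture time as an upper bound for poration.
6. Treat loss already present in the first sample as rupture at or before that time. Normalizing it away makes a fast line seem slower. Report the fraction that never ruptures too.
7. Run separate tubes with E64 and phalloidin to ask whether the knockout porates at all, or whether its phenotype requires cysteine proteases.

You will still need microscopy to time vacuole rupture and to confirm any abnormal morphology in cells never given a PKG inhibitor.

Experience with the delay varies between labs, and masking rests on little evidence. Test both by comparing half-times, and the knockout-minus-control gap, with and without E64 across independent runs.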